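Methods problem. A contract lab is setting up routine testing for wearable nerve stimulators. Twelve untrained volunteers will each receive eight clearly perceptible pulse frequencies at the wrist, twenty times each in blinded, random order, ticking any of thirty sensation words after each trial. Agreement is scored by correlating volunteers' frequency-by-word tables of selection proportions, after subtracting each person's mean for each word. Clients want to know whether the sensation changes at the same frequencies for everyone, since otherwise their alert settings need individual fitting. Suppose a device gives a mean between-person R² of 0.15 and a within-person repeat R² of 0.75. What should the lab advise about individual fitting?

Your within-person R² of 0.75 shows that volunteers respond to frequency reproducibly, so trial noise cannot explain a between-person value as low as 0.15. The pulses are clearly perceptible, and blinded randomization makes expectation or drift an unlikely source of the pattern. People really do differ in their tables, but we need to ask what that difference measures.

Imagine two volunteers whose sensations both change sharply between the fourth and fifth frequencies. One ticks "tapping" below that boundary and "buzzing" above it, while the other ticks "pulsing" and then "tingling". Each repeats almost perfectly, yet their tables barely correlate because the changes occur in different columns. Subtracting each word's mean removes a general fondness for that word, but does not align synonyms. With untrained volunteers and thirty words, this could easily happen. Different transition frequencies could also lower the correlation, and your score cannot separate these explanations.

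The existing trials can. For each volunteer, calculate the distance between the word profiles for every pair of frequencies, giving an eight-by-eight matrix that is independent of which words carried the change. Compare those matrices between people, using split halves of equal size for both the between-person and within-person comparisons. Because almost everyone will find widely separated frequencies more different, overall agreement could be flattering, so check specifically whether the large steps between adjacent frequencies fall in the same places.

If those steps agree between people nearly as well as they repeat within a person, common alert settings are supported at the resolution of your eight frequencies. If they fall reproducibly in different places, fitting is justified. Recommending it from 0.15 and 0.75 alone risks charging clients to correct a difference in vocabulary, so tell them the need for fitting is not established and base the advice on this reanalysis.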